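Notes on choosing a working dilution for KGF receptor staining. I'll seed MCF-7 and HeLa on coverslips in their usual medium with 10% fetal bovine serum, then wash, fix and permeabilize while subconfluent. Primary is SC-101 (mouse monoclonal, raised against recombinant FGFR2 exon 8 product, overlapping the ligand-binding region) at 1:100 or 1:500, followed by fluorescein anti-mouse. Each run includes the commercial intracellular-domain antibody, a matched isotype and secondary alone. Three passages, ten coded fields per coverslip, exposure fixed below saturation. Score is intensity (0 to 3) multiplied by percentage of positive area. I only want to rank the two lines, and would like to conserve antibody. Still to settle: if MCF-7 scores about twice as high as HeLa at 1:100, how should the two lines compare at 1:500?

Since the epitope overlaps the ligand-binding region, I first wondered whether bound KGF could hide more receptor in one line than in the other. To reverse a twofold difference, it would have to mask over half of HeLa's receptor while sparing that of MCF-7. That is unlikely here. KGF comes mainly from stromal cells, you are adding none, and both lines see the same 10% serum, which should supply little of it. Permeabilization also exposes newly made receptor that has never met the medium. Any masking would be in place before the primary goes on, so it gives no reason for the order to change with dilution.

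What cancels less neatly is the dilution itself. Both lines present the same epitope to antibody that is probably in excess, so specific binding should fall by a similar fraction in each, though not necessarily fivefold. Your score, however, multiplies a coarse intensity grade by the area above a visual threshold. The dimmer line can lose both a grade and much of its positive area, widening the gap, or both lines can land in grade 1, narrowing it. This can easily change the ratio, but it would erase the ranking only if MCF-7 also faded to near background. Your isotype and secondary-only coverslips will show whether that has happened.

I would expect MCF-7 still to score above HeLa at 1:500, with both probably dimmer and the ratio not necessarily two. That is enough for a ranking. Run both dilutions side by side on the first passage, keeping the exposure identical between lines and their controls at each dilution. If MCF-7 stays clearly above the isotype, use 1:500 for the rest and save the antibody.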